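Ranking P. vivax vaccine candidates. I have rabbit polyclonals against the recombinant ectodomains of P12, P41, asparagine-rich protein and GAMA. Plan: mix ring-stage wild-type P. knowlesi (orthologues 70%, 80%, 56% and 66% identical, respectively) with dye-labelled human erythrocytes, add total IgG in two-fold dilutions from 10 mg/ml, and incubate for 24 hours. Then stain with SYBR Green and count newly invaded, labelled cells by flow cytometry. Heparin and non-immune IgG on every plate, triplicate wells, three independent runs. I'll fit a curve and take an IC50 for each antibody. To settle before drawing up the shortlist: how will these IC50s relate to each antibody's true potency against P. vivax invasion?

They will probably be too high, understating potency against P. vivax by a different factor for each antibody, so even the rank order may be wrong.

The antibodies were raised against vivax proteins but must bind knowlesi ones. With 20–44% of residues different, many epitopes will be altered, and only the cross-reactive part of each polyclonal can act. Asparagine-rich protein, at 56% identity, is most likely to be penalised and P41 least. Identity cannot supply a correction, though, because what counts is whether the few inhibitory epitopes are conserved. A good antibody might never reach 50% inhibition at 10 mg/ml. Heparin, non-immune IgG and replication cannot reveal this loss.

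Clear inhibition will therefore count in a candidate's favour, but weak inhibition is no reason to drop one. Before ranking, replace each knowlesi gene with its vivax orthologue and assay those lines beside wild type, or test P. vivax isolates ex vivo. Measure antigen-specific IgG too, since total-IgG IC50s also reflect how well each rabbit responded.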